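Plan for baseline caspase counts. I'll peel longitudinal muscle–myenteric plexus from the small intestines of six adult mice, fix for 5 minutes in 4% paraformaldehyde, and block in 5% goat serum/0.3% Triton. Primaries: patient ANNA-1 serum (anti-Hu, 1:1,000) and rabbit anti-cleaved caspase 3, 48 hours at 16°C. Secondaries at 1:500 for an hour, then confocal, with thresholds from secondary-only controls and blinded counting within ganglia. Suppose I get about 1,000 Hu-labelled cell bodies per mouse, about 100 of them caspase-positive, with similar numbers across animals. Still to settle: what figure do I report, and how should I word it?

The straightforward figure is 100 out of 1,000, so about 10% of myenteric neurons label for cleaved caspase 3 at baseline.

The denominator depends on a patient serum, which raises the question of whether a commercial anti-Hu antibody would pick out different cells. To matter, the serum would have to add or miss a substantial population. ANNA-1 is defined by its binding to the neuronal Hu proteins, including the HuC and HuD that commercial antibodies recognise, and it is a standard pan-neuronal label in the gut. Here it is diluted 1:1,000, and counting is confined to cell bodies within ganglia, where widespread staining of the much smaller glia would be conspicuous.

As a rough illustration, if 50 of the 1,000 cells were wrongly included and all were caspase-negative, removing them would move the result from 10% to 10.5%. Even if those cells were positive at three times the overall rate, it would fall only to about 9%. Halving the estimate through missed neurons would require another 1,000 unlabelled ones in the same fields. Nothing here suggests a mismatch on that scale, so the choice of serum does not change the answer.

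Calculate the percentage separately for each mouse, then report the mean and standard deviation with n = 6, showing all six values and the numbers of cells counted. Counting variation alone should give roughly one percentage point of scatter between animals. Describe the cells as immunoreactive, since that is what the stain measures.

The figure of about 10% holds, and with the exact values inserted, the wording can be: "In adult mouse small intestine, approximately 10% of Hu-immunoreactive myenteric neurons, identified with ANNA-1 serum, were immunoreactive for cleaved caspase 3 (six mice, approximately 1,000 neurons per mouse, counted blind)."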